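At first glance, I'd have taken the narrow spectral peak from a degenerating mouse retina under urethane as an excellent measurement. In fact the anaesthetic slows and sharpens the oscillation, and nobody knows how. Recording more mice would only make me surer of the wrong frequency.

Fly pupae teach something similar. Fluorescent actin markers can change how fast their fat cells travel, sometimes with nothing odd in the pictures. The bias appears when nuclei are tracked with and without the marker. Either way, an aid to measurement given to everyone hides its own effect.

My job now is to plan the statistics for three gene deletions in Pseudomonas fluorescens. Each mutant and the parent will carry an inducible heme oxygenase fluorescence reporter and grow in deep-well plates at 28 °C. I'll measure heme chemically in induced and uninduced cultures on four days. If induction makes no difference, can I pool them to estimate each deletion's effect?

The construct is my urethane or actin marker, present throughout, and heme is the frequency or speed it might shift. The enzyme consumes heme, and an uninduced promoter may supply enough to matter. In P. aeruginosa, possibly for this reason, a mutant's deficit can survive omission of inducer but turn into an excess with empty vector. I can only suspect that here, but pooling could put a tight interval around the wrong sign.

Uninduced cells aren't a sensor-free control, so I need the equivalent of the unmarked fly. Each day I'll include every genotype with empty vector, under matched conditions. From heme per unit biomass I'll calculate R, mutant over parent, then log(R with sensor) minus log(R without), with an interval across biological replicates. That tests dependence on the construct. Each deletion's own effect will come from the empty-vector cultures alone.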